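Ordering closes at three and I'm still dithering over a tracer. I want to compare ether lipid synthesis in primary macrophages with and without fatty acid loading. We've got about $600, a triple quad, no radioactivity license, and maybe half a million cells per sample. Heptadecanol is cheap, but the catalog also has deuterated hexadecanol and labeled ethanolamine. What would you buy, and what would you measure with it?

Buy the deuterated hexadecanol, ideally with at least four deuteriums away from carbons 1 and 2, where oxidation and plasmalogen formation remove label. The common d31 version also works, but expect a shift of 31 in alkyl lipids and 30 in plasmalogens, with slightly earlier elution. Ten milligrams is plenty. Spend what's left on a deuterated plasmalogen PE internal standard with a different mass from your products, a PC standard such as PC(14:0/14:0), and fatty acid-free BSA if you need it.

Measure labeled and unlabeled PE P-16:0, PE O-16:0 and PC O-16:0 species carrying 18:1, 20:4 or 22:6. Include the main alkyldiacylglycerols as ammonium adducts, because loading can divert label into storage, which a phospholipid panel would misread as reduced synthesis. Report both labeled amount per unit of DNA or protein and percent labeled for each class.

Keep PE and PC separate, and make ether PE the primary readout if your load includes palmitate. It can markedly lower ether PC labeling with little change in PE, so PC alone or a sum could be mistaken for pathway inhibition. Macrophages and other fatty acids may behave differently, so check both classes in your pilot.

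Half a million cells should be enough for the major species if you resuspend the extract in about 50 µL. I'd load overnight with 200 µM oleate on BSA, against matched BSA alone, then give 10 µM tracer. Pilot 2, 6 and 18 hours and choose a time when incorporation is still linear. Include wells without tracer in both conditions for background subtraction, and aim for at least four mice or donors, each split across treatments.

Wash and label both groups in identical medium so that albumin binding doesn't change the available dose. Also watch labeled palmitate in PC 32:0, which shows whether loading changes tracer oxidation and reuse. Since the alcohol bypasses FAR1 and can be diluted by the cells' own supply, describe the result as fatty alcohol incorporation into ether lipids.

Heptadecanol is the fallback if the deuterated compound is over budget or backordered, but its products overlap with common diacyl lipids on a triple quad, so you'll need good separation and chain-specific fragments. Labeled ethanolamine is better for PE headgroup turnover, but it can label existing ether backbones and misses the neutral lipids, so leave it off today's order.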